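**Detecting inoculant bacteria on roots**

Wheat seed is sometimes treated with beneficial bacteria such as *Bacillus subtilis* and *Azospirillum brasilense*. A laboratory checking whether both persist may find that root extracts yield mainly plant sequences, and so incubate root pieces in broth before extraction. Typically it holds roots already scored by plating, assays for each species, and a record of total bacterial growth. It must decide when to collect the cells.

The collection time should come from each target's own curve in roots known to carry it. Total growth reflects the dominant organisms and can level off while a scarce species is still multiplying. Requirements measured in pure culture are also an uncertain guide to mixed cultures, so test a target before excluding it.

Incubate positive and negative roots individually. Pellet equal volumes at the outset and at regular intervals extending well past the overall plateau. Run species-specific and 16S qPCR on equal amounts of DNA, choosing 16S primers that avoid plant organelles. Plot each species separately for positive and negative roots, because combining them can conceal an uncommon target. Select the time at which the targets are jointly highest and exceed the negatives. This time must be established locally, and some species will not increase at all.

After sequencing, calculate coverage as assigned bases divided by genome size, and validate each species' detection threshold on independent roots. The results can show that an inoculant persists, but incubation prevents them from measuring its original abundance.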